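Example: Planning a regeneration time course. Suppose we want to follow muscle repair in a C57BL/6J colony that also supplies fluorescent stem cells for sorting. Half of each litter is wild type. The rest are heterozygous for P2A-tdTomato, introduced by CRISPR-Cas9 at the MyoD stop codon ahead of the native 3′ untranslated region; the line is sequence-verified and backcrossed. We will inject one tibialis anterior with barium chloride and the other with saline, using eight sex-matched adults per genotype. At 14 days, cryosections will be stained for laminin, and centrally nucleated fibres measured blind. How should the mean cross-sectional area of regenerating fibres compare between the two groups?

The thing I would weigh is whether the knock-in disturbs MYOD itself. P2A leaves about 20 extra residues on the protein's C terminus, occasional failure of ribosomal skipping produces a tdTomato fusion, and the longer transcript could differ in stability. Since MYOD helps activated satellite cells to differentiate, a large loss of activity could delay repair and leave smaller fibres.

That would take much more than this allele is likely to do. The promoter, coding sequence and native 3′ untranslated region are retained, and the tag lies well away from the DNA-binding and dimerisation domain. Each carrier also has an untouched copy. Even a completely inactive reporter allele would leave roughly half the normal dose, which mice tolerate well, with MYF5 providing overlapping function. A substantial defect would probably need dominant interference, and nothing here suggests that. Backcrossing and littermate controls also make unrelated editing damage an unlikely source of difference.

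I would expect essentially the same mean cross-sectional area in heterozygotes and wild types, with any gap lying within normal variation between animals. At 14 days, both should show abundant centrally nucleated fibres, probably still somewhat smaller than uninjured ones. The saline legs should have very few, mainly along the needle track.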